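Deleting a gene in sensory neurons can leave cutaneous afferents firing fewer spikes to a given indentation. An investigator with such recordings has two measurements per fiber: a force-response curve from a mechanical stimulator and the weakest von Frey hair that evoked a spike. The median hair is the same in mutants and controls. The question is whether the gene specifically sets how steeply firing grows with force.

Above threshold, approximate firing as R = g × (F − T), where F is force. Either lower gain g or higher threshold T reduces R, so blaming g requires pinning down T.

Hairs only bracket T. Given hairs of 4 and 6.8 mN, thresholds of 4.2 and 6.5 mN score identically.

Therefore, raise force continuously under feedback control, identically in both genotypes, and take T as the force at the first spike. Claim a pure gain effect only if the genotype difference's confidence interval rules out an important change in T. The ramp's advantage has only indirect experimental support, so try both measurements on the same afferents.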